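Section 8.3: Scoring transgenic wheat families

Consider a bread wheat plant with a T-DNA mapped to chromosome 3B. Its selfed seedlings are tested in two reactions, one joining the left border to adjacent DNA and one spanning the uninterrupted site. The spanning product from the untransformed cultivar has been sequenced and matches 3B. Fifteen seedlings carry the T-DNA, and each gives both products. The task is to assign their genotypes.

Before scoring these seedlings as hemizygous, sequence their own spanning products and compare them with 3A, 3B and 3D. The cultivar is an inadequate control because its intact 3B template outcompetes the homeologs. In a homozygote, both 3B copies are too long to amplify, and a homeolog can supply an identical-looking band.

A 3B read supports hemizygosity, whereas consistent 3A or 3D bases indicate a probable homozygote. Should every read match 3B, the family lacks the expected third of homozygous carriers. The insertion itself is then suspect, and another event is preferable.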